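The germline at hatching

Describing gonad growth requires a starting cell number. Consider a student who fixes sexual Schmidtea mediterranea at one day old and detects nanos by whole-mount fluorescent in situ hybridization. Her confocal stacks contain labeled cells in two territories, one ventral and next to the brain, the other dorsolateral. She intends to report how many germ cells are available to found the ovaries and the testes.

The telling detail is the position next to the brain. In hatchlings, only around 40% of nanos-positive cells there express piwi-1, which germ cells share with neoblasts. The remainder are probably somatic, though the suggestion that they are neurons rests on location alone. A nanos count therefore overstates the female germline about 2.5-fold. Dorsolateral cells essentially all express both genes, so the male count is sound.

Detect the two transcripts in different colors and counterstain with DAPI. Omit the eyes, judge each channel independently, and accept a cell when both signals encircle its nucleus. Work in individual sections, because projections can superimpose a neighboring neoblast. Report each territory per animal, listing cells without piwi-1 separately. Clear piwi-1 in dorsolateral germ cells and in neoblasts at the scoring depth shows that detection is adequate.

The marker klf4l serves only to subdivide this population, since it labels just over half of female hatchling germ cells. In juveniles and adults, ventral yolk progenitors express all three genes, so anatomy must also guide scoring.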